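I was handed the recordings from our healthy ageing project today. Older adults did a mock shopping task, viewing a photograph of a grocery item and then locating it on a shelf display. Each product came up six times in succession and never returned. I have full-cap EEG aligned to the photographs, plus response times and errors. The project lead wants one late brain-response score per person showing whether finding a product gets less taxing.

My reflex is to export the late positive component at Pz. These cues are photographs, though, so that interval could hold a frontocentral negative slow wave. If it fades as products repeat, voltage will go up, and I could end up reporting strain in people who are finding the task easier.

So I need the sign and location before I choose a name. I'll use averaged mastoids and a 200 ms pre-cue baseline, merge the six presentations, and examine Fz, Cz, Pz and the 475–700 ms map. If I see centroparietal positivity, the familiar label stands. If I see lasting frontocentral negativity, my score will be the signed Cz mean for presentations two through six minus that for presentation one. Positive will mean diminished.

I'll keep the N2 at 200–250 ms and N400 at 350–450 ms in separate columns. Should the late effect share the N400's map and repetition pattern, it might be lingering familiarity.

Support for this pattern is slim, and I can't assume it holds in older adults. Their maps and performance will be my check.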